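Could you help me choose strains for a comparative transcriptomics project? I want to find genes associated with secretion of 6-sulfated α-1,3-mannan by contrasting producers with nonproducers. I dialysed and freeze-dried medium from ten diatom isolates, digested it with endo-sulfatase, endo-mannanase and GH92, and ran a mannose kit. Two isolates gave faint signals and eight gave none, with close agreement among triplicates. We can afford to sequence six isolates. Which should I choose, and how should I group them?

Hold off on choosing, because your eight negatives are inconclusive. Dialysis keeps other polymers with the mannan, and working enzymes can be entirely inactive on exudate until it is purified. Triplicates simply repeat that failure. Your kit also misses the main digestion product, mannose-6-sulfate. You could end up comparing producers with other producers, so reclassify all ten first.

1. Pass about 200 mL of each filtered medium through an anion-exchange column. This is the essential change. Begin with a 1.35 M NaCl wash and a 2.5 M elution, then desalt. Elution may vary among isolates, so collect salt steps initially and find the mannose-rich fractions by acid hydrolysis.

2. Digest with all three enzymes in excess (0.01–0.1 mg/mL) in 10 mM MOPS, pH 7.5, with 0.5 M NaCl and sea salts for calcium. Prepare matching heat-inactivated controls.

3. Add an exo-acting mannose-6-sulfate sulfatase before using your kit, or measure reducing sugars with PAHBAH instead.

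4. Subtract the controls and read the mannan mass from a curve of digested pure mannan.

5. Run a known amount through the column to measure recovery, expecting around 80%. Calculate culture concentration as mannan mass in the whole eluate / (fractional recovery × culture volume). Do not substitute preparative yield, which can be several times too low.

6. Spike equal amounts of pure mannan into each purified negative and into buffer. If the sample gains less signal, purify further and retest.

Then sequence clear producers against negatives that passed the spike check, leaving unresolved isolates out. If all ten produce it, you have no nonproducer group and need a different contrast. A valid negative may still secrete a differently structured mannan.

The inhibition is thinly documented, and quantification is not well established across species, so verify recovery in your own isolates before ranking them.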